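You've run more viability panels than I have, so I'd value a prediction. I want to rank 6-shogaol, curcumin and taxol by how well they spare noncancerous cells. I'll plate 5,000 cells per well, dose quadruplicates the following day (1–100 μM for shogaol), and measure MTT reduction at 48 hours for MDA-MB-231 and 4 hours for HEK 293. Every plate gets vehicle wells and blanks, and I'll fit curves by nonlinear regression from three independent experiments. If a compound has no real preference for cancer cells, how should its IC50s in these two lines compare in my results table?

An IC50 depends on exposure time, and here the cancer cells receive 48 hours while HEK 293 cells receive only 4. With doubling times of roughly one to one and a half days, untreated MDA-MB-231 cells will multiply about 2.5- to 4-fold, whereas HEK 293 cells will increase by only about 10%. A compound that completely stopped division in both lines without killing anything would therefore give about 25–40% of control signal in the cancer line and about 90% in HEK 293.

Cell death widens this gap. Taxol acts mainly as cells reach mitosis, which only around a sixth will do in 4 hours, and arrested cells continue reducing MTT for many hours. Shogaol and curcumin can impair metabolism quickly at high concentrations, but apoptosis at moderate doses generally takes much of a day or longer.

Toxicity emerging after 48 hours could also be missed, but that is a secondary concern, since a matched 48-hour comparison would be valid for that duration. The 4-hour reading misses even ordinary toxicity.

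A compound with no real preference should thus show a substantially higher IC50 in HEK 293, probably by severalfold or more, and will look falsely selective. Shogaol and curcumin may give values near or beyond the top of the tested range, and taxol will probably never reach 50% inhibition. Because the distortion depends on each compound's speed of action, even the ranking will be unreliable, with taxol likely to be flattered most. Both lines should be read at 48 hours, with vehicle wells still subconfluent. If the 4 is simply a typo for 48, the IC50s should be broadly similar, allowing for differences in growth rate.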